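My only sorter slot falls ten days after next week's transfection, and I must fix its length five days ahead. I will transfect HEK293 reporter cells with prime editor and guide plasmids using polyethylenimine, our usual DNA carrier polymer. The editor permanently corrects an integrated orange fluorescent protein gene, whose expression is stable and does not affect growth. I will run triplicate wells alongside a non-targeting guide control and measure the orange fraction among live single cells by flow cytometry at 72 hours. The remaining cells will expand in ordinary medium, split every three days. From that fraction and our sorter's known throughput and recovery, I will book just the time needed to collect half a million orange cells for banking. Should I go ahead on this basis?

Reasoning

Your booking assumes that the orange fraction on day three will still hold on day ten. The correction is inherited, so losing the plasmids will not turn cells dark. Autofluorescence from transfection could inflate the count, but your non-targeting wells receive the same treatment and will set that gate properly.

Editing and fluorescent protein maturation can continue beyond 72 hours, adding orange cells for a few more days. On its own, that would only make your booking generous, and the gain should fade as the editor is diluted.

Growth is more troublesome. The orange protein is harmless, but orange cells also have a different history from their neighbours. They are mostly those that took up plenty of polyethylenimine and DNA and made a large editor protein, whereas the dark population includes cells that took up little or none. That load can slow division or cause delayed death, even in cells scored as live at 72 hours. Lightly transfected cells can then outgrow them, and splitting carries the altered ratio forward. Your control cannot reveal this because it has essentially no orange cells to follow, and all three replicates would share the bias.

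Suppose you measure 20% orange, and those cells lose just one doubling relative to the rest during the following week. The ratio moves from 20:80 to 20:160, or about 11%. A slot sized for half a million cells would deliver roughly 280,000, and you would need 1.8 times as long. Late editing might offset some of that, but an exact booking tolerates no net decline.

I would therefore not book from the 72-hour figure alone. I think a falling fraction is more likely than not, although its size is uncertain. Measure the expanding culture again on day five, just before your deadline, and project any decline forward to day ten. Then book for that projected fraction or half the day-five fraction, whichever is lower, since you have no second slot.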